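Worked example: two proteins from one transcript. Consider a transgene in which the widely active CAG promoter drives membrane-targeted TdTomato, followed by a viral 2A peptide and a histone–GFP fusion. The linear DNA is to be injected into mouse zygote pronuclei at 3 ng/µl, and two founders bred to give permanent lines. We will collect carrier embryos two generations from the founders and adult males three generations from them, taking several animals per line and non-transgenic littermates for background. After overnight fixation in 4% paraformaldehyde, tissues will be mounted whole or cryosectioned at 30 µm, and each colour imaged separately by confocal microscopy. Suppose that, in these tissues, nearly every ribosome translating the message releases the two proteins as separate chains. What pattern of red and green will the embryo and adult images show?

Pronuclear injection usually inserts tandem copies at a random site, and such arrays can become silenced over generations. To erase the pattern here, silencing would have to be extensive in both independent lines. CAG commonly stays active through breeding, so that is unlikely, although brightness may differ between lines or be patchy in some tissues. Both colours also come from one transcript, so a silenced cell would lose them together, and every expressing cell would still sort them correctly.

Because the 2A peptide releases separate chains, each protein follows its own targeting signal. TdTomato goes to membranes, while histone–GFP enters the nucleus and binds chromatin. Both fluorophores tolerate paraformaldehyde fixation.

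Embryos and adult tissues should therefore show widespread red cell outlines surrounding green nuclei, with very little true overlap. Dividing cells will display green condensed chromosomes, and cells without nuclei will lack the nuclear signal. Non-transgenic littermates will show only autofluorescence, while carriers show the same two-colour arrangement in both generations.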